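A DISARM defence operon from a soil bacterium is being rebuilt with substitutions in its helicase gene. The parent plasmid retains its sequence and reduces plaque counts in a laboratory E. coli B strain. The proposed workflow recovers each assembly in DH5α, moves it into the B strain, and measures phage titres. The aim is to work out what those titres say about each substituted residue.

Fold protection is P = titre on empty vector / titre on the test construct. It reflects the entire plasmid, so consider how that plasmid was obtained.

Let a fraction d of assembled molecules carry accidental inactivating damage. Let s be the chance that an intact molecule yields a colony, relative to a damaged one. In this simple model, the intact fraction of colonies is

F = s(1 − d) / [s(1 − d) + d].

In a tolerant host, s is near 1 and F is about 1 − d. If the active operon prevents growth, s approaches zero and so does F, even with accurate assembly. Overall competence cancels out. Later transfer repairs nothing, so P can approach 1 for a harmless substitution.

The term to control is therefore s in the first host. Transform assemblies directly into the B strain, sequence several complete plasmids, and measure P on verified clones.

Selection is a plausible explanation with little direct evidence, and DH5α may tolerate this operon. To find out, put one wild-type assembly into both strains and compare F.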